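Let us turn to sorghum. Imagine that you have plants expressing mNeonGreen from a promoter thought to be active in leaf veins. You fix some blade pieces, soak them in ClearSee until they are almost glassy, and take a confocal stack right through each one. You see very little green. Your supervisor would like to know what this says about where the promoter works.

Such an image records only the protein that survived preparation, so darkness need not mean a silent promoter. In rice, ClearSee tolerance depends on protein and fixation. Ninety minutes of fixation under cycled vacuum preserves mTurquoise2, mKOκ and tdTomato, while mClover3 takes scraping and three hours. Your protein, mNeonGreen, stays poorly preserved despite scraping or overnight fixation.

Sorghum needs its own check. Scrape a live piece from a known positive leaf and compare it with a cleared piece, matching depth and settings. If the glow disappears with processing, work live or switch reporters.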